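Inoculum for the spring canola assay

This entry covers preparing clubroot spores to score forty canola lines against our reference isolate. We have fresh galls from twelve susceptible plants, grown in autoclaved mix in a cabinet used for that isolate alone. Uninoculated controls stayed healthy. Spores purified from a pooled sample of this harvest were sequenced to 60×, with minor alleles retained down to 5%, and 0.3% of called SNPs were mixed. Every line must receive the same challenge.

Whole galls make misleading inoculum when they contain several genotypes, because the mixture can conceal individual races. In that case, we raise isolates from single washed host cells and verify them. This harvest already meets the purity criterion of about 1% mixed SNPs or less, so use the ordinary bulk preparation.

1. Wash the galls and grind them together in water. Pooling is appropriate because the sequencing describes this same material, and picking cells would cost another five weeks for little gain.
2. Filter the slurry through cheesecloth, because root debris interferes with counting.
3. Count spores in a haemocytometer and dilute to the assay's standard concentration, so that disease scores are comparable between runs.
4. Inoculate all lines from one well-stirred suspension, so that each receives an equal dose. Include a susceptible control to show that the spores are infective.
5. Score the roots at the usual time and report the results as responses to this isolate. It is nearly pure, but it cannot represent everything present in a field.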